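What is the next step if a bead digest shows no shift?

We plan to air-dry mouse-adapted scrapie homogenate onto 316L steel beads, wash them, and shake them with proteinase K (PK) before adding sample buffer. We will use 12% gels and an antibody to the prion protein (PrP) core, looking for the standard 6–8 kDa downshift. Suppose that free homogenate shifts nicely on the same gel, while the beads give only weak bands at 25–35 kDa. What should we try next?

Best answer: Poor gel resolution would be most people's guess, but a visible shift in the neighbouring lane disposes of it.

Look instead at your acceptance rule, which comes from one kind of sample and is being imposed on another. A filter fitted to ordinary positives selectively removes weak or odd ones. In metabolite mass spectrometry, a default intensity filter can keep a compound's main ion while deleting the faint companion ions needed to assign its mass.

Your filter is the downshift. PrP digested while dried on steel can survive as weaker bands at unchanged positions, perhaps because adsorption shields the cleavage sites. Such beads can still be infectious, so writing them off as failed digests would hide real contamination.

Try a matched control next. Coat beads with uninfected homogenate, drying and washing them identically. Run both bead types and both homogenates with and without 25 µg/mL PK for 30 minutes at 37°C. Both bead types need clear undigested signal, and both uninfected samples must go blank with PK. If the uninfected beads don't, titrate PK until they do. Then accept persistent signal on infected beads as resistant PrP, with no shift required.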